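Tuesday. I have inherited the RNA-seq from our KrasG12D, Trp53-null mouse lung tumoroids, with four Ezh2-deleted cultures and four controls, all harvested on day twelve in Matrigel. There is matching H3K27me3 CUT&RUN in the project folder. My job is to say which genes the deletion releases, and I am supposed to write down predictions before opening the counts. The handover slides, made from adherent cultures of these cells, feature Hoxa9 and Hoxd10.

These counts come from cells that lose H3K27me3 unevenly. Grown as tumoroids, Ezh2-null cells keep some at Hox and other master-regulator promoters, so I cannot borrow predictions from the adherent cultures. I predict that Hoxa9 and Hoxd10 will be off in both genotypes, while lung-lineage genes that shed the mark, such as Foxp2, will rise.

I will read raw Hox counts before filtering and label silent genes unexpressed, ignoring their fold changes. Then I will match induced genes to lost CUT&RUN peaks. EZH2 and global H3K27me3 blots will tell me whether deletion worked.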